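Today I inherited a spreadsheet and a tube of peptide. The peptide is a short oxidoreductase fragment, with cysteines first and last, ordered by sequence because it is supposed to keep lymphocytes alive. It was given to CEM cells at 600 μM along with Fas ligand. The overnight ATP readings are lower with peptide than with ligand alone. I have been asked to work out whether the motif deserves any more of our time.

Readings like these can arise when authors abbreviate a capped peptide to its letters and a supplier makes it with free ends. With terminal cysteines, that can turn protection into severe damage. I will compare our certificate with the published methods, looking for H- and -OH versus Ac- and -NH2. If ours is uncapped, I should presume it toxic at this dose and reorder it acetylated and amidated. Evidence for this is sparse, so I will titrate both forms alone from 10 to 600 μM and attempt rescue only where about 90% viability remains.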